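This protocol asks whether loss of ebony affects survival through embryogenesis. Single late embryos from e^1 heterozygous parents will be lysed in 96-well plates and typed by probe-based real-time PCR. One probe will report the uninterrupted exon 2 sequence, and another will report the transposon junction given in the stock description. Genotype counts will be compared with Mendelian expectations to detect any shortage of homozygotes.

Before collecting embryos, we will test the intact-exon probe on dark e^1 adults, since results with this allele are inconsistent between labs. The annotated site can amplify as though uninterrupted, which would hide homozygotes and mimic lethality. A positive signal will rule out this design.

Our preferred replacement is e^11, which has no detectable Ebony protein despite increased transcript. We will sequence across its roughly 500 bp deletion, then target one probe inside the deleted segment and another across the new junction. Known genotypes, checked by ordinary PCR, must give three distinct signal patterns.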